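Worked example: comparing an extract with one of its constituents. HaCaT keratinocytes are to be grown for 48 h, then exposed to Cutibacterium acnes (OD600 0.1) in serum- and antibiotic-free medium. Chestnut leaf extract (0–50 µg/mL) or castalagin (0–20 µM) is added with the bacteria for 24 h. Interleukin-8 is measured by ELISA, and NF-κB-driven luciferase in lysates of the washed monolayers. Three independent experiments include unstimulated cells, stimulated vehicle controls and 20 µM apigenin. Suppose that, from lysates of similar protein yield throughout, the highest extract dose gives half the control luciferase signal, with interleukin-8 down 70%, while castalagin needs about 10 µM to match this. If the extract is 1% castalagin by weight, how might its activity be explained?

First put the two treatments on the same scale. At 50 µg/mL, an extract containing 1% castalagin supplies 0.5 µg/mL of the compound. With a molecular mass of about 935 g/mol, this is roughly 0.53 µM. Pure castalagin needs about 10 µM, or 9.4 µg/mL, to produce the same effect. The extract therefore delivers only about one nineteenth of the required concentration, and it would have to be nearly 19% castalagin for that compound alone to account for the result.

Both readouts would also fall if the treatment killed or detached cells. However, losing enough cells to halve the luciferase signal would noticeably lower the protein recovered from washed monolayers, and yields are similar throughout. The parallel falls in reporter activity and interleukin-8 are thus consistent with a weaker NF-κB-driven inflammatory response.

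The remaining activity must involve something else in the extract. Chestnut leaves contain other ellagitannins, including the castalagin isomer vescalagin, as well as flavonoids. These could add their own effects or make castalagin more effective. The comparison cannot separate those possibilities, but testing 0.5 µM castalagin, a castalagin-depleted extract and the two recombined would help to do so.

Castalagin is an active constituent, but on a simple additive basis it supplies only about 5% of the equivalent dose. The extract's activity is best explained mainly by other constituents, acting alongside it or possibly in synergy with it.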